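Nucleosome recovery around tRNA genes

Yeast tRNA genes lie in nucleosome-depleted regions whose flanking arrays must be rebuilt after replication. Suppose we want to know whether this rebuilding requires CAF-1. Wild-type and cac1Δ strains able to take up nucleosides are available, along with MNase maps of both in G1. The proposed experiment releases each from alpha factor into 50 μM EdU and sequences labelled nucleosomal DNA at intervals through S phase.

Maps of new chromatin arise by separating copied from uncopied DNA, so the label must leave replication undisturbed. EdU that wild type tolerates can activate the checkpoint and severely impede S phase in cac1Δ, although the evidence is qualitative.

Label both strains by density instead. Grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. Arrest with alpha factor, hold for an hour in light medium, and release without EdU. Digest timed, fixed samples with MNase, purify the DNA and band it in CsCl. Sequence replicated heavy-light and unreplicated heavy-heavy fractions, confirm similar spreading from origins in both strains, and compare the tRNA-flanking peaks.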